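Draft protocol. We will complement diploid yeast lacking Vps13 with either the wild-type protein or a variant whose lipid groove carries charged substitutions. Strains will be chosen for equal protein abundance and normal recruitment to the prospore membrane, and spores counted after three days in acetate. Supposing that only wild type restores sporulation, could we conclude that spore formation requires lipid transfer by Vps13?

Comments. Degradation of the variant is the obvious worry, but matching abundance deals with that.

My concern is that one alteration is trusted to remove exactly one activity. Activities built from shared parts often fail together, and the intended one gets all the blame. Replacing the aromatic residues in the disordered segments of TDP43 stops both droplet formation and efficient splicing, yet a narrower change stops droplets and largely spares splicing.

Vps13 holds membranes together as well as passing lipid between them. If the substitutions loosen that hold, you would overstate the need for transfer. This is only a suspicion for Vps13, but published transfer-deficient mutants of its relative ATG2A can also tether poorly, on limited in vitro evidence. Normal abundance and recruitment don't exclude this, since a protein can reach one membrane and miss the second. Failed rescue therefore implicates transfer only if tethering is intact.

1. Look for tethering measurements on this exact variant.
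2. Failing that, compare purified variant and wild type for capture of fluorescent liposomes by bead-bound membranes. Titrate below saturation and include a no-protein control.
3. Measure transfer with matched lipids, vesicle sizes and partners.
4. Claim a transfer requirement if capture survives while transfer and sporulation fail. Otherwise, report that impaired tethering cannot be excluded.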